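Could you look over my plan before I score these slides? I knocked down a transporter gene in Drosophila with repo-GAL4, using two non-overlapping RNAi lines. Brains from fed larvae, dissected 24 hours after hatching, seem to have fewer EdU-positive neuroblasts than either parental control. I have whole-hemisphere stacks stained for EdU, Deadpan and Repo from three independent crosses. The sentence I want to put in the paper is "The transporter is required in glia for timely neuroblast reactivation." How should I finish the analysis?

Your sentence says "in glia", and repo-GAL4 is the standard driver for glia as a whole, so the claim matches the tool.

Extra work is needed when a phenotype is assigned to one subtype. At this age, for example, the "subperineurial" driver moody-GAL4 also reaches almost half of the brain's neuropil glia, so you would have to count its labeled cells by subtype before naming one. Your conclusion holds whichever glia are responsible. Go ahead with the ordinary knockdown analysis.

1. Confirm that all genotypes shared the same hatching window, food and temperature, because reactivation depends on age and nutrition.
2. Have a colleague code the files so that you score them blind. Exclude damaged or incomplete hemispheres before decoding.
3. Count the Deadpan-positive neuroblasts in each hemisphere and score EdU with one fixed threshold. Set aside the mushroom body and lateral neuroblasts that never enter quiescence.
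4. Divide EdU-positive neuroblasts by all neuroblasts scored. If you imaged both hemispheres, average them so that each larva contributes one value.
5. Compare each RNAi genotype with the driver-only control and its own UAS-only control, treating the cross as a block. Report the differences with confidence intervals. Agreement between the two lines makes an off-target effect unlikely.
6. Use the Repo channel to check total glial number. A marked loss would suggest that the transporter affects neuroblasts by way of glial survival or production, which readers should know.

If both lines lower the EdU-positive fraction relative to their controls, keep your sentence as written. It needs no subtype map or additional drivers.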